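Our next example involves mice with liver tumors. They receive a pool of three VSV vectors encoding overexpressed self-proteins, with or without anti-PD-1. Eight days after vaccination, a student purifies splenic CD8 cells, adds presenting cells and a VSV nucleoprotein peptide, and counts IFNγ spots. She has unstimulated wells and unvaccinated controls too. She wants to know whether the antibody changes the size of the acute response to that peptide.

These spots arise because vaccination expands T cells that recognize the vector, and each responding cell leaves a patch of captured cytokine when it meets its peptide again. Such cells usually peak around days 7 to 10 and then contract.

Would she need a later harvest? She would if she were deciding which encoded self-antigens to discard. Those responses can be invisible at day 10, particularly at pooled doses, yet detectable around day 30. But look at what is in her wells. The peptide is viral, so she is measuring a response to a foreign protein within its usual peak window. Day 8 is appropriate.

She should therefore analyze the plates she has. For each mouse, she chooses a density with distinct spots, subtracts the unstimulated count from the peptide count, multiplies by one million, and divides by the CD8 cells plated. She checks that unvaccinated animals sit near background, then compares the antibody and no-antibody groups at equal vector dose. That difference, with its confidence interval, answers her question.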